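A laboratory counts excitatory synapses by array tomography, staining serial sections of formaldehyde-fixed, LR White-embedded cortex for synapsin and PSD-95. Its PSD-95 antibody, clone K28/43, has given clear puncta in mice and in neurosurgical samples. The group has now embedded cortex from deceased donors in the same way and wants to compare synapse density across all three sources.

**What will the usual stain suggest?** It will falsely suggest massive synapse loss, because K28/43 gives almost no specific signal in resin-embedded autopsy cortex.

**What should the group do first?** It should screen clones from the same immunization on its own autopsy sections, starting with K28/77, then K28/74 and K28/37. One successful clone should serve all three sources.

**How is success judged?** Puncta should persist across consecutive sections and lie beside synapsin. The autopsy evidence is only qualitative, so check several donors and confirm any density drop with a second clone.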